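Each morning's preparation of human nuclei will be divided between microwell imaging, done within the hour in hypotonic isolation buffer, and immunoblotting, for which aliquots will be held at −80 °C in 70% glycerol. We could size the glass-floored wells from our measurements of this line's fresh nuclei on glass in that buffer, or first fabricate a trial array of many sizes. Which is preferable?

Seeing fresh dimensions and frozen stocks in one proposal, I traced which sample goes where. Preservation can leave a specimen changed even after its usual medium is restored. With this glycerol protocol, nuclei can stay about a quarter smaller across and a third smaller in height, an unexplained effect that would make your wells oversized.

For that to matter, stored nuclei would have to enter the wells. Yours go only to the blots, while those being imaged meet neither glycerol nor the freezer. Your existing measurements thus describe the right material, and a trial array would cost an unnecessary fabrication round. Design from the fresh size distribution, with your normal clearance.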